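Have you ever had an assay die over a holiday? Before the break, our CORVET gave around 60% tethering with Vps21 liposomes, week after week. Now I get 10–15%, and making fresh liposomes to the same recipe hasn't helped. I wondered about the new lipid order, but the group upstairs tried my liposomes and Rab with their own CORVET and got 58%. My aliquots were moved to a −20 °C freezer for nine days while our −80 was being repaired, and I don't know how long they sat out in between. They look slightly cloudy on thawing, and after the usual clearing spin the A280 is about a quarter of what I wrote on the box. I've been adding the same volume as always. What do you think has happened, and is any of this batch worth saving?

Your CORVET has almost certainly aggregated during the warm spell and storage at −20 °C. The cloudiness and lost A280 mean you're adding about a quarter of the usual protein, and the 58% upstairs clears your lipids and Rab. I'd start a new prep now, though the soluble remainder may be usable meanwhile.

1. Thaw a few aliquots on ice, pool them, spin for 10 minutes at 20,000 g in the cold and remeasure. Check A320 too, since scattering inflates A280.
2. Test one, two and four times your usual volume, keeping final salt and glycerol constant. Include a no-Rab control at the highest dose to catch nonspecific clumping, and borrow some CORVET from upstairs as a positive control.
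3. Run the supernatant on a gel to check that all six subunits remain in their usual proportions.

If the original concentration restores roughly 60% tethering and it depends on Vps21, use the batch for pilot experiments, clearing and measuring each aliquot. If it doesn't, the soluble protein is damaged too and I'd discard it. Don't try to redissolve the pellet or concentrate the remainder, as you'll probably just lose more.

Use the new prep for anything you plan to publish. Snap-freeze single-use aliquots with about 10% glycerol, and split them between two −80 °C freezers.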